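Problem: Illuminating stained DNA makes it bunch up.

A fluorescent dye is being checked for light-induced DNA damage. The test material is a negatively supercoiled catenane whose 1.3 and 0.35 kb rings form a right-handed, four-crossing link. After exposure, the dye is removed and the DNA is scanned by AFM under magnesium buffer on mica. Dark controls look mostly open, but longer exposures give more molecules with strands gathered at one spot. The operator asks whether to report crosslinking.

Explanation: Single-strand breaks alone could produce this pattern. Although breaks relax DNA, they need not open a catenane. The dark controls can look open while still supercoiled, because binding to mica through Mg²⁺ eliminates most plectonemic crossings. Their negative supercoiling also suppresses the positive loop that a right-handed link promotes. A nick lifts that restraint, letting the large ring fold inside the small one.

What to do:

1. Nick some unexposed material enzymatically and scan it beside the dark control. This is the key check, as the effect has been established for only one catenane geometry.
2. Compare an unlinked supercoiled plasmid with its nicked form to verify that little writhe survives your deposition.
3. Sort every catenane by its crossing regions and the branches emerging from them. Record clustered, open, bow-tie, taut and unclassified forms, including those too tangled to trace.
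4. Plot the clustered fraction against exposure, and run the same samples on a gel.

If enzymatic nicking reproduces the bunching and the nicked band grows with exposure, report nicking. A crosslinking claim would need separate evidence.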